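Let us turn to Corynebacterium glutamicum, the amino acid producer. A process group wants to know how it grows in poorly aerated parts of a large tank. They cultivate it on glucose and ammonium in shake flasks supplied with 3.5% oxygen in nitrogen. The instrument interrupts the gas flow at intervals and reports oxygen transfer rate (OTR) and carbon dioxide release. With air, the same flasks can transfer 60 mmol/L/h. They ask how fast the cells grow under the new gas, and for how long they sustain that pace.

The tempting answer is to find the plateau and call everything before it exponential. With this gas, though, you should expect a long, rounded shoulder. The cells may leave exponential growth hours before the trace goes flat.

Think about supply. OTR equals kLa × (C* − C), the transfer coefficient multiplied by saturated minus actual dissolved oxygen. In air, we treat C* as fixed. Here the headspace holds a sixth as much oxygen, and respiration draws it down appreciably, within each closure and from cycle to cycle. C* falls with it.

Begin by scaling the ceiling: 60 × 3.5/21 gives 10 mmol/L/h. Sketch a curve that creeps towards a level a little below that.

Next, work out the share of oxygen removed per closure. Multiply OTR by liquid volume, closure time and RT, then divide by the product of oxygen partial pressure and gas volume. Use moles, litres, hours, bar and kelvin, with R = 0.08314. Look for both dips and drift in the sensor record. Even if the dips are slight, the curve may still be rounded.

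Now comes the step that decides your answer. Plot ln(OTR) against time and fit only the linear region. The slope tells the group how fast the cells grow, and the departure from that line tells them for how long. Extending the fit into the shoulder gives a rate too low and a duration too long.

Then test the interpretation. Larger fills should bend sooner and settle lower. A change in carbon dioxide released per oxygen consumed can support a metabolic shift, but cannot identify its cause. Before blaming nutrients, vary ammonium or glucose and see whether the bend moves.

These checks matter because the expectation rests on little evidence across organisms. Depletion has not been proven to cause the rounding, and the cells' affinity for oxygen may shape it too.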